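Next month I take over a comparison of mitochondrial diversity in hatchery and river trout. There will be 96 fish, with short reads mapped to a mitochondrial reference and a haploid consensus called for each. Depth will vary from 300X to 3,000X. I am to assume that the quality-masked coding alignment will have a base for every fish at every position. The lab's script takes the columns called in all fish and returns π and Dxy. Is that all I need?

Uneven depth, separate haploid calls and a script that wants full columns make me stop for a moment. In whole fruit fly genomes, that combination badly understates diversity. The columns with gaps are disproportionately variable, and deleting them leaves sequences that look too much like the reference. If my alignment were patchy, I would compare distance-versus-depth plots with and without the deletion before trusting it.

But this alignment will have a base for every fish at every position, after masking. The script will therefore delete nothing. Sites shared by any two fish are exactly the sites shared by all 96, so the two calculations must agree, whatever makes calls go missing in other datasets. Comparing them would only give me the same numbers twice.

Nor does the tenfold range in depth give me a reason to exclude fish, since the bottom of that range is 300X.

I'll supply the whole coding alignment, so that invariant positions count toward its length, and take mean pairwise differences per base within and between the two groups. I'm keeping all the trout and running the script unchanged.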